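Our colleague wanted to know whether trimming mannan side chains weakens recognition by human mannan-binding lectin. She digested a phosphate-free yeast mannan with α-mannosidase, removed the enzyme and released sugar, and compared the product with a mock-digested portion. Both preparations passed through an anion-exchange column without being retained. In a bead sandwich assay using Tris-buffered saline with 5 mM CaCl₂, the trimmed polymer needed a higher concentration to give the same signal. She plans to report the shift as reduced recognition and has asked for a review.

Her design is appropriate, and she can keep the single buffer.

A comparison at 5 mM calcium can mislead when one mannan has been carboxylated, for example by TEMPO oxidation. The charged derivative can then appear disproportionately weak, even with calcium in great excess, and measuring both polymers at 5, 30 and 100 mM can reveal a partly recoverable deficit. Here, however, mannosidase only removes sugar residues and creates no carboxylates. The column behavior agrees with both polymers being neutral. There is no charge difference to motivate a calcium series.

She should complete the ordinary comparison as follows.

1. Measure the carbohydrate concentration of both stocks after cleanup, because digestion removes mass and the starting weights no longer apply.
2. Use 20 mM Tris, 150 mM NaCl, 0.1% Tween-20 and 5 mM CaCl₂ at pH 7.4 throughout capture, washing and detection.
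3. Titrate both samples in replicate, using twofold dilutions from 100 ng/mL. Intact mannan can saturate this kind of readout at a few ng/mL, so continue well below that. Extend the trimmed series upward if necessary.
4. Subtract polymer-free blanks, and confirm that EDTA in excess of calcium abolishes binding.
5. Divide the trimmed concentration by the mock-digested concentration giving the same unsaturated signal. Check this ratio at several signal levels, and report a range if the curves are not parallel.
6. Repeat with independent digests, then report the ratio with its uncertainty and the buffer composition.

Her reading that trimming reduces recognition in this assay is sound. A sandwich signal combines capture and detection, so she should not translate the ratio into affinity per residue. If she later wants to explain the loss, size-exclusion chromatography with light scattering will show how much the polymer's molar mass changed.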